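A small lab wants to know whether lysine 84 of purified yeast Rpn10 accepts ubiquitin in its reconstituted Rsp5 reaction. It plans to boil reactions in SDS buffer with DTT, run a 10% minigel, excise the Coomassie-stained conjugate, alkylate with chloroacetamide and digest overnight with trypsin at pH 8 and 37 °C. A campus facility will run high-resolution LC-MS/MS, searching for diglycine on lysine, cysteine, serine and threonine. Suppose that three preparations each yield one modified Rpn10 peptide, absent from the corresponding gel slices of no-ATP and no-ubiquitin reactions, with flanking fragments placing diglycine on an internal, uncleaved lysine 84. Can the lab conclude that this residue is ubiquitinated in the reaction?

To get from these spectra to ubiquitination, I need the mass to sit on lysine 84, to represent a ubiquitin remnant, and to have arrived during the reaction. Flanking fragments settle the position, particularly as the search allowed cysteine, serine and threonine to compete. The missed cleavage fits too, since trypsin cuts poorly at a modified lysine.

The identity of the adduct seems the most vulnerable step. Two carbamidomethyl groups have exactly the composition of diglycine, so high resolution cannot distinguish them. An unusually reactive lysine 84 could be doubly alkylated before digestion and resist trypsin, while the real ubiquitin sat on a peptide that escaped detection. The control slices wouldn't fully exclude this, because without conjugation they contain little Rpn10 at that height.

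However, that artefact is chiefly a problem with iodoacetamide, especially when heated. Chloroacetamide is much less reactive towards lysine, and here it is added in the gel, well after the boiling step. I would need a rare side reaction to select the same single lysine in three preparations, while the true linkage in a conjugate abundant enough to stain with Coomassie went unseen every time. That is far less plausible than the one observed remnant being the linkage.

Could ubiquitin have moved onto the lysine during workup? Boiling in SDS and DTT denatures the enzymes and discharges thioesters, and the gel then separates free ubiquitin from the conjugate. An isopeptide bond is stable through overnight digestion at pH 8, and there is no sign of an ester-linked precursor. NEDD8 and ISG15 leave the same remnant, but neither is in this purified system, and the product requires ubiquitin and ATP.

I see very little risk of misassignment. The lab can go ahead as planned and, given those results, conclude that Rpn10 lysine 84 is ubiquitinated in its reconstituted Rsp5 reaction.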